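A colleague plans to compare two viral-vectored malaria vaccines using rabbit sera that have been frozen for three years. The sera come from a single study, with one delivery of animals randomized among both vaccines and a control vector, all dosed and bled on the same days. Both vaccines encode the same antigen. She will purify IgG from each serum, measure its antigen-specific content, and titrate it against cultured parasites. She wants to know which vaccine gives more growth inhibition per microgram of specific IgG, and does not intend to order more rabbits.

The plan is sound. Stored sera cause trouble when they stand in as the comparator for animals immunized in a different study. With a viral-vectored malaria vaccine, separate rabbit cohorts on an identical regimen can differ two- to threefold in potency per microgram. The evidence for that is slim and the cause unknown, but such a gap could pass for a vaccine effect.

Here, all the rabbits belong to one randomized study. Whatever distinguishes that cohort from others is shared by both vaccine groups, so each is a proper comparator for the other. New animals are unnecessary, and she can work as follows.

1. Keep each rabbit's serum separate, purify its IgG, and measure the total IgG concentration. Treat the control sera the same way.
2. Measure specific IgG by ELISA against one tag-free antigen, converting to mass with an affinity-purified specific IgG standard.
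3. Titrate all the preparations together in the growth assay, with every group represented evenly across the plates.
4. Multiply each total IgG concentration by that rabbit's specific-to-total ratio. Interpolate the specific IgG concentration giving 50% inhibition, the EC50, for each vaccinated rabbit. If a curve never reaches 50%, report a lower bound.
5. Compare the groups on log EC50. Back-transform the difference and its confidence limits to obtain the EC50 ratio and its interval. A nonsignificant difference would not show that the vaccines are equivalent.
6. Compare the specific IgG levels as well, since two vaccines can induce equally potent antibody in very different amounts.

If earlier measurements exist for these sera, she can check the new values against them and look into the assays and storage should they disagree. She should go ahead with the frozen samples and make the comparison as planned.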